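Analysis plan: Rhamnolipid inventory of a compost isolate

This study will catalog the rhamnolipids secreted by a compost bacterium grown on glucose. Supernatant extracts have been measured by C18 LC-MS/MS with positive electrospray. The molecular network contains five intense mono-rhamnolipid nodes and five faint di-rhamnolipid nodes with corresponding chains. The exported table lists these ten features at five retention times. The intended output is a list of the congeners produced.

Ten features at only five retention times suggest five compounds, because genuine di-rhamnolipids normally elute before their mono-rhamnolipid counterparts. Ionization can apparently add rhamnose, creating convincing network nodes, so heavier ions will not be presumed to be parents. We will overlay each pair's chromatograms. Where apex and shape coincide, we will provisionally retain the dominant mono-rhamnolipid and record its partner as a probable artifact. Since sugar loss also occurs and evidence for addition is limited, standards will test retention, resolution and whether equally concentrated pure mono-rhamnolipid yields the heavier signal.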